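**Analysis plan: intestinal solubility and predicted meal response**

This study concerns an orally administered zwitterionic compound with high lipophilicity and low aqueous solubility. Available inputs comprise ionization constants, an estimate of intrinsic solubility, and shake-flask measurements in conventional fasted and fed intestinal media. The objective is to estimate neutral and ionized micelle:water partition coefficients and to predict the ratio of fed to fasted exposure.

**Rationale.** Conventional media omit fatty acids. Because oleic acid can lower fasted solubility about twofold, existing inputs may overestimate fasted exposure and underestimate the ratio. Generality is uncertain, so no direction will be assumed.

**Measurements.** Conventional media will be run alongside versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Fasted media will be tested at pH 6.5. Fed media will be tested at pH 5, 6.5 and 7 to detect any reversal of the lipid effect.

**Estimation.** The model will be S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with neutral and ionized aqueous solubilities S0 and Si, corresponding coefficients Kn and Ki, bile salt molarity B, and W = 55.6 M. As it cannot represent composition, conventional and supplemented pairs will be fitted separately, using fasted pH 6.5 and fed pH 5. Fasted residuals and the remaining pH values will be examined for misfit.

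**Reporting.** Both sets will generate fed and fasted predictions, with the supplemented set provisionally primary. Verification will require fasted clinical exposure, because fed predictions may be insensitive to the coefficients.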